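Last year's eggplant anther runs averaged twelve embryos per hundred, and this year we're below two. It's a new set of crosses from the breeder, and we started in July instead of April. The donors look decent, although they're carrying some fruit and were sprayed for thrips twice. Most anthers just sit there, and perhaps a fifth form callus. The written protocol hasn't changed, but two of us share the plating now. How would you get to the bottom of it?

My first suspect is the new crosses, since genotype alone can take eggplant from twelve embryos per hundred to almost none. Summer donors carrying fruit come a close second. The cleanest test is to plate one of last year's good hybrids alongside the new material, grown in the same conditions, so sow it now if you have no plants.

Meanwhile, strip the fruit and open flowers, feed the donors, and keep them below about 30 °C if you can. Thrips and sprays can both damage buds, so allow two weeks after spraying before judging the response. Go through your records by cross, date and operator too. Consistent differences between crosses suggest genotype, while dips shared by all of them suggest heat or spraying.

Next comes bud stage, because last year's size rule may not fit these plants. Stain a range of buds from each cross and choose those with mostly vacuolate microspores and some young bicellular pollen. Many shrivelled or empty microspores would point to donor stress, or to partial sterility if the crosses involve wild relatives. Have both of you pick independently and compare.

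Before the next run, put a logger in the incubator to confirm the heat treatment, usually 35 °C, and make fresh growth regulator stocks. Then have each of you plate half the anthers from every bud, aiming for about 200 per genotype per person, so that handling is compared on identical material.

If the old hybrid performs and the new ones don't, it's genotype. If everything stays poor, suspect the season or medium, and repeat with young donors in cooler conditions. A consistent gap between the two of you means handling, usually bruised anthers or filaments left on. Allow about eight weeks before calling it.

If it is genotype, put your effort into the best crosses and test half and double your usual auxin on the rest. Some genotypes that give only callus on 2,4-D and kinetin can form embryos directly on an auxin-free medium of 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. It may not suit yours, so compare three dishes of 15 anthers per cross with your usual medium, scoring embryos and callus separately. For crosses giving one or two per hundred, plating more anthers next April may still be quicker than optimising, but it is unlikely to help those that give only callus.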